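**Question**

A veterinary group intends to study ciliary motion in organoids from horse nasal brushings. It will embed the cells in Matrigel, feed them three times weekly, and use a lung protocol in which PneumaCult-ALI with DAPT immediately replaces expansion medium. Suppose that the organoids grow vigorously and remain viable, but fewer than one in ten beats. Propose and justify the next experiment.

**Model answer**

The protocol has been transferred to new material without establishing that the material has the same geometry. Where a product must extend into a cavity, failure to form the cavity can look like failure to respond. Repeating or prolonging the stimulus would then leave the obstacle in place.

The product here is the cilium, and the cavity is the organoid lumen. Human lung organoids have one during expansion, but human nasal swab organoids can stay largely solid and later show few motile cilia. Lack of room is the probable, though unproven, reason. If horse cultures share this behaviour, the group would underestimate their potential and might abandon a useful model.

It should first count hollow and solid organoids. If solid ones predominate, it should test opening them before differentiation, with a directly switched control, since results are mixed even among laboratories using human cells. The test wells receive four days of Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, free of growth factors and inhibitors and renewed on day 2. They then receive complete PneumaCult-ALI with 10 µM DAPT. If the approach transfers, lumens should enlarge by day 4, and a greater fraction of all organoids should beat, with first scoring 6–10 days after the switch.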